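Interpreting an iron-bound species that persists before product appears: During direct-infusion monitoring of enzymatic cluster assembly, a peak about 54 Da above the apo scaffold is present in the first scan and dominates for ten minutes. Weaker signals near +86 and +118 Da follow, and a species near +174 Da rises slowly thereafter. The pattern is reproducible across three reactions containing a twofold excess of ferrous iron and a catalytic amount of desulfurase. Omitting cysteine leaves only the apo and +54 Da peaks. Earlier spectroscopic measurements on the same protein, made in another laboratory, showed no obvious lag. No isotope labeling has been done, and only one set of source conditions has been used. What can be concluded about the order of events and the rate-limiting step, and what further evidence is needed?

The data show that iron can associate with the scaffold without sulfur delivery. They are consistent with iron binding first, followed by slower sulfur addition, but establish neither that order nor the rate-limiting step.

The shifts fit Fe (+54, with two protons displaced), Fe plus S (+86), Fe plus 2S (+118) and [2Fe-2S] (about +174). However, the dominant species could be an off-pathway reservoir or spray adduct, and the weaker ones could be cluster fragments. With catalytic desulfurase, sulfur delivery is the likeliest bottleneck.

The most useful tests, in order, are these:

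1. Vary desulfurase over a fourfold range, then iron and reductant separately. A rate proportional to desulfurase supports limiting sulfur delivery.
2. Soften the source and titrate iron, including a binding-site mutant if available. Fragments should diminish, and specific binding should saturate.
3. Follow absorbance or CD on the same mixture and in Tris/NaCl, since the spray buffer itself may cause the lag. Ammonium acetate inhibits bacterial IscS/IscU assembly, so if you use it, try 200 mM ammonium formate at pH 8.0. Formate is less inhibitory, but its rates still aren't physiological.
4. Use 34S-cysteine and 57Fe to confirm compositions, particularly one sulfur versus two oxygens.
5. Preload with 57Fe, then start assembly with excess natural iron. Label retention supports a productive intermediate, although rapid exchange would make a negative result inconclusive.

Until then, report an early iron-bound species that precedes detectable cluster in this buffer, and avoid equating peak heights with concentrations.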